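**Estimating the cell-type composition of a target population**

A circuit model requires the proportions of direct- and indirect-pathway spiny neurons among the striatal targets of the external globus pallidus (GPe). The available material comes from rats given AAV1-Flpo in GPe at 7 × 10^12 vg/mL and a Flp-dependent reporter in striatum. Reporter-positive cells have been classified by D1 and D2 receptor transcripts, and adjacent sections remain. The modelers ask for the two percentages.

Those percentages describe targets only if Flpo arrived mainly anterogradely. Retrograde uptake would add cells selected for their output to GPe. That output is immense, yet this protocol seems largely to mark recipients. Because laboratories have had differing outcomes, establish direction before tabulating cell types.

1. Obtain reference patterns from anterogradely labeled, VGAT-positive GPe boutons and from rats given 5% FluoroGold in GPe. Boutons concentrate in matrix, while FluoroGold cells occupy matrix and striosomes about equally densely.
2. Reveal striosomes with mu-opioid receptor antibody and match each to adjoining matrix of identical area inside the transduced zone.
3. Calculate matrix/(matrix + striosome) by rat, calling the viral value V and the FluoroGold value T.
4. If V shifts strongly toward the bouton pattern, estimate the maximum retrograde share as (1 − V)/(1 − T). If V approximates T, withhold the percentages.

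This rough ceiling treats every labeled striosomal cell as retrograde. It presumes that both retrograde labels sample alike and that the reporter works equally across compartments, so test a same-capsid constitutive reporter. Give the modelers proportions of putative recipients together with the ceiling.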